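When several things feed one signal and we name it after just one, that one gets too much credit. Take virus-like particles, which are noninfectious shells. React a preparation with dye and it glows handsomely. Image the particles individually, though, and you may find nearly all the dye on stray cell vesicles that came through the purification.

Or take an oily drug incubated with liver enzymes. We call its disappearance metabolism, but much can go missing with the enzymes inactive, by amounts that vary unexplainably between preparations. The mechanisms need not be alike for the arithmetic to be.

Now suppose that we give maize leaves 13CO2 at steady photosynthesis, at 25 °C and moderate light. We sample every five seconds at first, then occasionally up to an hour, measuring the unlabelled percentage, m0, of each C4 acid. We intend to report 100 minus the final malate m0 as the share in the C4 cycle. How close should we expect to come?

Notice that we have named a total after one process, although over an hour slow processes can add to it too. Leaves probably hold malate that labels in seconds, malate that labels in minutes, and stores that hardly label. We want the first. The second corresponds to our vesicles, or our missing drug. So expect to err high, if anything. No analogy tells us by how much, and laboratories' findings vary: we might more than double the pool, or miss only slightly.

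Call the plateau an upper bound, then, however flat it is, and check it with aspartate, which comes from the same oxaloacetate and is almost entirely active. Plot malate m0 against aspartate m0 for every sample from 0 to 20 s, and fit a line. The intercept is the malate still unlabelled when aspartate would be fully labelled. Subtract it from 100, and set that estimate beside the plateau's.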